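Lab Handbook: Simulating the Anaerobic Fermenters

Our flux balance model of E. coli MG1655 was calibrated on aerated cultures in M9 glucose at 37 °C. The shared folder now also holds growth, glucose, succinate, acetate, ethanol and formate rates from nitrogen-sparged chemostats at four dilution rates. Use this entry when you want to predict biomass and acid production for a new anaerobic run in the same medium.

1. Discard the aerobic ATP maintenance values, because closing oxygen alone overcharges fast fermentation. Total maintenance is roughly 70 mmol/gDW/h in fast aerobic growth, but a nearly constant 20 anaerobically.
2. Close oxygen and fix measured growth and succinate secretion, so each simulation represents its chemostat.
3. Adjust total maintenance until minimum glucose uptake matches the measurement, since uptake determines fermentative ATP supply.
4. Fit these totals against growth rate, because rescaling preserves the wrong shape. Put the intercept in the maintenance bound and the slope in the biomass reaction.
5. Check withheld acetate, ethanol and formate rates, because other labs' findings are mixed.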